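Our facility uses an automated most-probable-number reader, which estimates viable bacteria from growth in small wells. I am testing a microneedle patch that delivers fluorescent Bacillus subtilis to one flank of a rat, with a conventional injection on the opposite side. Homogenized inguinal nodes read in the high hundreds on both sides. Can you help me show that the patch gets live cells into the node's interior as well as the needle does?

Normally you would compare the paired readings, but the instrument also counts bacteria from the capsule and attached lymphatics. Equal totals can therefore hide very different entry.

Keep the growth assay for viability, and reserve additional rats for imaging at the same time point. Section both nodes untrimmed at several depths, stain B-cell and T-cell zones, and scan whole sections. Count intact bacteria in each zone, in the capsule or subcapsular sinus, and in outside tissue. Compare patch and needle by their counts and fractions within the lymphocyte zones, sampling both sides equally.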